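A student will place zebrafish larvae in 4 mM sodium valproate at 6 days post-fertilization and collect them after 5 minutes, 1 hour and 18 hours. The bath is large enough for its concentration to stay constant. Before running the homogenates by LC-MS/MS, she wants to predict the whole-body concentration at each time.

**1. What should she predict?**

She should plan for roughly 1 : 3 : 1, at only 1–3% of the bath. That means around 40, 120 and 40 µM. Findings differ between laboratories, so she needs a pilot to check these estimates.

**2. Why might the longest soak not give the highest level?**

The familiar curve C(t) = Css × (1 − exp(−kt)) assumes fixed rate constants for uptake and elimination. These larvae have working livers and kidneys, and either constant may change during exposure. Internal levels can then fall in an unchanged bath, so assuming steady accumulation can overestimate overnight valproate more than tenfold.

**3. How should she test the prediction?**

She should add collections at 30 minutes, 3 hours and 8 hours, pool at least six larvae per sample, and repeat on three days. Standards in larval matrix should cover tissue levels of 4–400 µM. Every pool needs the same 15-second wash, alongside a dip-and-wash control, because adhering bath can equal the signal. She should fit a plateau only if one appears.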